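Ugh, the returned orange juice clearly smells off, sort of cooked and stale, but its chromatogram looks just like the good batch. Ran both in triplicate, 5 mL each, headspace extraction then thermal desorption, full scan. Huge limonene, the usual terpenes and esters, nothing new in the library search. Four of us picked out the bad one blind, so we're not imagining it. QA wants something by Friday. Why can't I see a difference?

Most likely the culprit is a potent odorant below your full-scan detection limit, or hidden under a terpene. Cooked and stale suggests heat or warm storage, so suspect methional, dimethyl sulfide, 4-vinylguaiacol and Furaneol. Your extraction may also miss it, since headspace recovers polar compounds poorly and limonene competes for the sorbent.

Start with your existing files. Overlay m/z 104 and 48 for methional, 62 for dimethyl sulfide (check your solvent delay), and 150 and 135 for vinylguaiacol. Also compare alpha-terpineol (59, 136) and furfural (95, 96), which rise with heat abuse and are easier to see.

If you can borrow a sniff port, run both juices and note where only the return smells cooked. Otherwise, rerun in SIM against standards, with 1.5 g salt per 5 mL, at no more than 40 °C. If that fails, extract 50 mL of centrifuged juice with dichloromethane, concentrate gently and inject on a wax column, which also gives you a chance at Furaneol (128). Confirm any candidate by spiking good juice and repeating the blind sniff.

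If nothing shows, consider methanethiol (47, 48), which steel-cored probes can miss. Try an SPME film and a glass-jacketed PDMS stir bar in the headspace for 150 minutes at 40 °C, desorbed together. Results vary between labs, so check with a 10 µg/kg spike.

For Friday, run a triangle test by smell with about 20 people and request the lot's temperature history. You can already tell QA that four assessors detected an off-odor blind, that its character suggests heat or storage damage, and that targeted analysis is the next step.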